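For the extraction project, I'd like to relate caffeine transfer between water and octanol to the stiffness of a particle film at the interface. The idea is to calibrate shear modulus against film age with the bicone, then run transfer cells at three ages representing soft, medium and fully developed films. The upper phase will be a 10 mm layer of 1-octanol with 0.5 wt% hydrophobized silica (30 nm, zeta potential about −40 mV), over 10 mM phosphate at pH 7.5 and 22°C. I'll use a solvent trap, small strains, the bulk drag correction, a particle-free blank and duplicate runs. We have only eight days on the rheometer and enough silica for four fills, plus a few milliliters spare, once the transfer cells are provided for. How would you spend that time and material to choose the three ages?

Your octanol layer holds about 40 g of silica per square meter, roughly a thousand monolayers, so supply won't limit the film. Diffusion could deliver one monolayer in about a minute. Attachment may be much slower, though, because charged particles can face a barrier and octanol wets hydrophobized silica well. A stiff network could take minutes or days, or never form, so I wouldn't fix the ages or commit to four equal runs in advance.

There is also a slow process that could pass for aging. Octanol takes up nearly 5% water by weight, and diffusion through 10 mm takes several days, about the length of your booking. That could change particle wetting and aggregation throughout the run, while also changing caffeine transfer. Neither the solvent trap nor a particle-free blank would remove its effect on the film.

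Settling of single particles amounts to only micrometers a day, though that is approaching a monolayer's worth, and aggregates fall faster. Would the bicone then be measuring a film at all? The interface is probably negative at pH 7.5 and may repel your particles, while incoming water could aggregate them and drop them onto it. Losing just 1% of the suspension would deposit about ten monolayers. That sediment could stiffen for days without any adsorption, and presaturating the octanol might only start it sooner.

Before using a fill, I would stand the spare silica in dry octanol, saturated octanol and dry octanol over buffer, matching the cell's material and 10 mm depth. Follow haze and supernatant concentration for three days. Save a little to compare pendant drop tension with a blank, since a decrease would support adsorption.

If tension falls, run duplicate aging curves and choose three ages within the period before appreciable settling, holding two fills in reserve. If haze collects while tension stays unchanged, treat any prolonged rise as probable sedimentation. There would then be no defensible film ages, and I would save the booking for positively charged particles.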